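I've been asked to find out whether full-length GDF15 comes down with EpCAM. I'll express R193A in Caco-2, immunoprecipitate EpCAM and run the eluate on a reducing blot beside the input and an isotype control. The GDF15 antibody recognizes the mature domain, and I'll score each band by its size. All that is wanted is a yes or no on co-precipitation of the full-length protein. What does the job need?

My first thought is that Caco-2 still yields mature-sized protein with R193A, unlike the shift toward precursor familiar from SW480. That would matter if I were crediting a cellular response to the precursor simply because I had used the mutant.

But my readout identifies the form directly. On a reducing blot, full-length GDF15 runs well above mature protein, so any mature band gets scored separately and cannot pass for precursor. I don't need a complete processing block. I'll run the pull-down as planned and look for a precursor-sized band enriched over the isotype control.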